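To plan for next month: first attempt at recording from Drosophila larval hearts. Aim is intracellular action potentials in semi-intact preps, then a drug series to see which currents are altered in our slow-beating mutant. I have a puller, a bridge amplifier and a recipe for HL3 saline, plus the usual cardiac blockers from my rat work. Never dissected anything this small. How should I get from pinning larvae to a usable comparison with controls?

Spend the first week dissecting wandering third instars. Pin them ventral side up, open the midline and remove the gut, leaving the tracheae and tissue around the heart alone.

Use fresh HL3 at pH 7.2 and constant temperature. If beating is weak, try HL3.1, with 4 mM magnesium. Impale the posterior heart with 20 to 40 MΩ electrodes containing 3 M KCl, using flexible tips to tolerate movement.

Your rat panel needs rethinking, because the upstroke is calcium driven and TTX should do little. Pilot verapamil or diltiazem at 10 to 100 µM, 4-AP at 1 mM and TEA at 5 to 10 mM, one drug per larva, with vehicle controls.

Aim for ten background-matched larvae per genotype and treatment. Film everything, so rate data survive lost impalements, and confirm drug hits with heart-specific RNAi, since selectivity in flies is uncertain.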